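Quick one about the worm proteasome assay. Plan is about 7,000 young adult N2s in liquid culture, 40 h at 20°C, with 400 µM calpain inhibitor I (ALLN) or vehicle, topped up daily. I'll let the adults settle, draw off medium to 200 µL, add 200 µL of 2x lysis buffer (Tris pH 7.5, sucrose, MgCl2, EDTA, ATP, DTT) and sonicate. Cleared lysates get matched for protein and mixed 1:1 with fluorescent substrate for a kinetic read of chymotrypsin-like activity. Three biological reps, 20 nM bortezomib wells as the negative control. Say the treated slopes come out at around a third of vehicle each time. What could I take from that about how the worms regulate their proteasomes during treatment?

My first question is what the treated lysate contains that the vehicle lysate doesn't. The worms are never washed, so the 200 µL left behind is largely medium containing nominally 400 µM ALLN. Lysis buffer halves that to 200 µM, and substrate halves it again to about 100 µM in the well, before any dilution for protein matching.

ALLN inhibits the proteasome's chymotrypsin-like site directly, at roughly low micromolar concentrations. Even if settled worms, drug breakdown and protein matching together cut my estimate tenfold, there would still be enough to plausibly remove two thirds of the activity. Daily top-ups make its disappearance unlikely. Matching protein doesn't cancel this, since only one arm contains inhibitor, and the bortezomib wells only help establish that the signal is proteasomal. Carry-over would also repeat nicely in all three replicates.

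I'd wonder about FUdR too, if it's being used to prevent progeny, but it would be in both arms and has no obvious way to inhibit this peptidase directly.

So I couldn't conclude anything about regulation from slopes at a third of vehicle. The likeliest explanation is ALLN inhibiting proteasomes in the well, which could even conceal a compensatory increase in their abundance. I'd wash the worms several times before lysis and, because ALLN is reversible, desalt the lysates and allow time for dissociation. I'd also add ALLN medium to vehicle worms just before harvest and process them identically. Once that control returns to vehicle activity, any remaining difference becomes interpretable, ideally alongside subunit blots or native gels.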